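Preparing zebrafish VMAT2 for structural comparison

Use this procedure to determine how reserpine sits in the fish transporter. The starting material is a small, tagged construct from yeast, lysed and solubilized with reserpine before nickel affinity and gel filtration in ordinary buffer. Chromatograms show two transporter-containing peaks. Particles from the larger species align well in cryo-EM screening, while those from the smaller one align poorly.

1. Load the purified protein with reserpine, which matters most. Begin with two hours on ice at 100 µM, maintaining molar excess. Drug offered during extraction may be absent by now, however irreversible it seems in membranes. Binding can still occur without a proton gradient.
2. Repeat gel filtration if needed. Reserpine loaded this way can withstand one drug-free run and concentration.
3. Establish what the larger species contains, using color, gel bands and a yeast-wide mass spectrometry search. Host proteins can enlarge an empty, monomeric transporter.
4. Compare extractions with and without reserpine. If it promotes a uniform host complex, retain both doses, because the first supplies an alignable particle and the second fills the pocket.
5. Assess any partner by colocalization, co-immunoprecipitation and comparison with partner-free structures, since it may be artificial or distorting.
6. Vitrify a control that skips step 1. The evidence is narrow and laboratories disagree, so compare pocket density and conformation yourself. Model the control initially as empty, lumen-facing and partially occluded. Expect bound protein to open toward the cytoplasm, but place reserpine only in convincing density.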